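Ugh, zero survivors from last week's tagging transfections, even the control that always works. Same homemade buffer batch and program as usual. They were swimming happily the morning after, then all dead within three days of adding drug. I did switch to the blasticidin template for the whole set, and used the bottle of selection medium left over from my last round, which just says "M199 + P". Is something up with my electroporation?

Your electroporation is probably fine, and I'd suspect the bottle. If "P" means puromycin (or phleomycin), it would kill every cell that received only blasticidin resistance, including your control. Healthy swimming followed by death on selection fits that well.

Check your last round's notes for the drug, then repeat with fresh M199, your usual supplements and blasticidin, keeping any drugs the parental line needs. Include a no-DNA control. Any leftover unselected cells are worth putting into the fresh selection medium now.

If "P" was just penicillin, check the blasticidin dose with a kill curve (5 to 20 µg/ml is typical for Leishmania), and confirm the template's identity and PCR products. Running your control with its old marker alongside will separate a marker problem from a delivery problem.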